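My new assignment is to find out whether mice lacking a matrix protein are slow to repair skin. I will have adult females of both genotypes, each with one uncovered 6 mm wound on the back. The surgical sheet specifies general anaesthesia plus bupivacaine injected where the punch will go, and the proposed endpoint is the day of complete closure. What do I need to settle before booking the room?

The injection matters most. Wound-site bupivacaine slows early closure and can hide a real genotype difference, as it does in transglutaminase 2 comparisons in adult male 129 mice. For females and for my gene the question is open, so I will plan as though masking is possible. It is tempting to think that a drug given to everyone drops out of the comparison, but that requires both genotypes to respond to it equally. If my curves overlapped under bupivacaine, I could not say that the protein was dispensable.

The endpoint needs changing too. A wound can lag for five days and still finish on time.

First, I will amend the sheet to use sterile 0.9% saline at the site, retaining general anaesthesia. I will ask the vet to agree pain relief and monitoring that are the same for every mouse. I will record the substitute analgesic, since I cannot assume that it is neutral either.

Second, I will match the females for strain and age, and put mutants and wild types through surgery in the same sessions.

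Third, I will fix the camera height and take pictures on day 0 and every day until closure. Someone else will code the files before I outline the wounds and divide each area by its starting value.

Fourth, I will calculate each mouse's area under the curve for days 0–5 and compare genotypes, then do a separate comparison for the complete course.

Finally, bupivacaine does not give the same results in every lab, so I need to see what it does in ours. I will randomise extra wild types to drug or saline and follow them concurrently through day 5. If the effect carries over, the drug group will lag, and I will flag that on the shared surgical sheet. A close match would lower my concern but could not clear the drug for mutants. I am booking the genotype comparison with saline and adding the wild-type check to the same week.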